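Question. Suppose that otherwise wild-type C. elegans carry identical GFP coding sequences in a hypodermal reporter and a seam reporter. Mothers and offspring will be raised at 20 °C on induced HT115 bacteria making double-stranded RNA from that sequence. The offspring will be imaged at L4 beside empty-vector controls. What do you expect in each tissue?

Model answer. A mismatch between trigger and target is the obvious concern, but both reporters contain the trigger's sequence.

One treatment is being expected to reach two adjoining tissues. That expectation can fail when one tissue makes the trigger and the other must obtain it second-hand. A hypodermal hairpin, apparently driven by dpy-7syn1, which avoids the native promoter's weak seam activity, can leave seam GFP visibly intact. The reason is unknown, and labs differ on hairpin spread, so such transgenes need checking with reporters.

Here, however, the RNA comes from food. It is absorbed through the intestine and distributed systemically, and both hypodermis and seam are well-established targets of feeding RNAi. Neither depends on a hairpin made by its neighbour.

Expect GFP to fall in both tissues, though not necessarily to zero. Run the feeding as planned and compare with the empty-vector animals at matched exposures.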